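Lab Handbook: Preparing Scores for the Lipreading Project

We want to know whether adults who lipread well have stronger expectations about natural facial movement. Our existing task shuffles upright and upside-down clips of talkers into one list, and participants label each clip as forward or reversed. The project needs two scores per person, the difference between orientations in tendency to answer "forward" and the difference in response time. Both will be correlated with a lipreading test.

Both orientations share one shuffled list, which can itself generate the differences we plan to correlate. A relationship with lipreading might then reflect who confuses "upright" with "forward", or who is distracted by switches.

1. Collect the scores with one orientation per block, changing at a break. This matters most, because it removes trial-to-trial switching.
2. Start half the participants upright and half inverted, so that practice favors neither.
3. Use identical clips in both blocks, shuffle equal numbers of each direction, and accept answers after playback. This equates content and viewing time.
4. Calculate c = −[z(H) + z(F)]/2 and d′ = z(H) − z(F) to separate bias from sensitivity. H and F are the "forward" rates for forward and reversed clips, and z is the inverse cumulative normal.
5. Correlate the orientation differences in c and mean log response time with lipreading, adjusting for order. Their averages may now be near zero, although the d′ advantage should persist.
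6. Label older bias and speed scores as provisional. Evidence for the explanation is limited, so check it by randomly assigning newcomers to the two versions.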